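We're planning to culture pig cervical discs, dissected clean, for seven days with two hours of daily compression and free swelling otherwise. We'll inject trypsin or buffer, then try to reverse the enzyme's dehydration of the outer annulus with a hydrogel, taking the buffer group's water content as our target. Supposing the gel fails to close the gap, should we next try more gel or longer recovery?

Both options assume that your target stays put, yet it comes from specimens that have been through a week of handling themselves. Whenever a reference wanders, something perfectly steady can seem to need explaining or fixing. Urine analysts encounter this when they divide by osmolality: drinking lowers the divisor, and a signal that never changed acquires an impressive rise.

If your buffer discs soak up medium, the target will be too high. You might reject a gel for failing to replace water that was never lost. In bovine discs, the outer annulus of controls can swell above fresh values, leaving papain-treated tissue looking dry at roughly native hydration. Labs don't all agree, and I can only suspect it for pig discs and trypsin.

So before changing the gel, establish whether there is a deficit. Randomize each pig's discs to day 0, buffer and trypsin, sampling day 0 before culture with the same washing. Weigh about 50 mg of outer annulus immediately, lyophilize to constant mass, and compare percentage water within animals. If trypsin tissue is below day 0, pursue dose or timing with day 0 as the target. If its confidence interval lies within a preset margin of day 0 and only the controls are high, there is no dehydration to reverse.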